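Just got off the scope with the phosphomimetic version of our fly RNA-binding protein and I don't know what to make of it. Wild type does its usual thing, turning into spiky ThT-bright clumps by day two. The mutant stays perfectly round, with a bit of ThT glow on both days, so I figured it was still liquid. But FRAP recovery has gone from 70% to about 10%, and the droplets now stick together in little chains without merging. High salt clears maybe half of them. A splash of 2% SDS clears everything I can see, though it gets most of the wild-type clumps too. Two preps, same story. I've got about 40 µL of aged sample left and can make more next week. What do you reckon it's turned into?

My best bet is a gel or glass-like condensate, and it may well contain amyloid. Low FRAP recovery and sticking without merging both say it has largely solidified. Droplets can stay round and look no brighter with ThT while a sample forms fibrils, and even fresh ones glow, probably because they're viscous. There are three possibilities worth separating:

1. It could be a fibrillar gel, which might explain the salt-resistant half. The fibrils could also be short, labile or poor at binding ThT.
2. An arrested network without much amyloid fits too.
3. It could have a solid shell around a softer centre, which would also block fusion. Look for a ThT-bright rim or hollow remnants after salt.

The SDS result doesn't separate these, since it also dissolves most of your wild-type clumps.

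I'd spend the 40 µL like this, with aged wild type alongside:

1. Use 10 µL for negative-stain EM, half untreated and half after high salt, rinsing before staining. This is the most informative test. Look at thin droplet edges, where abundant fibrils would favour a fibrillar gel. Seeing none won't exclude buried ones.
2. Use 10 µL for confocal ThT imaging to check for a rim, then dilute tenfold into high-salt buffer and watch what survives.
3. Use 10 µL to quantify the salt resistance. Add salt, spin at about 20,000 g for 20 minutes, and compare supernatant and pellet by SDS-PAGE.
4. Keep the rest sealed for a week, since the mutant may just make fibrils more slowly.

Use low-binding tips and resuspend gently first, because those chains will settle and stick.

Next week, follow FRAP and fusion at 0, 6, 24 and 48 hours and one week, and record bulk ThT in a plate reader from mixing, with a dye blank. A sustained rise plus new fibrils on aged versus fresh grids indicates conversion, however the droplets look. If both proteins convert, compare their half-times. If EM is ambiguous, make enough for FTIR, where a growing band near 1620 cm⁻¹ would support intermolecular beta-sheet. For now, I'd call them "dynamically arrested, partly salt-resistant condensates".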